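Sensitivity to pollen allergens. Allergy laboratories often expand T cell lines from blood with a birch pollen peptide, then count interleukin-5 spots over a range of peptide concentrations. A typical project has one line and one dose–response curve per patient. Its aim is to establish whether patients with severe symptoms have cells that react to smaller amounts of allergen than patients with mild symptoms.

Such lines contain many clones, and EC50 follows the majority. A sensitive minority forms a low-dose tail while scarcely moving the midpoint. Titrate about five logs below the EC50, typically to 10 pM, and compare patients by the lowest concentration giving at least twice background, a rule set beforehand. Larger responses cross that threshold sooner even at equal avidity, so verify that backgrounds agree and that the tail remains when each curve is expressed relative to its maximum. Evidence for this practice is sparse, so confirm any tail by repetition.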